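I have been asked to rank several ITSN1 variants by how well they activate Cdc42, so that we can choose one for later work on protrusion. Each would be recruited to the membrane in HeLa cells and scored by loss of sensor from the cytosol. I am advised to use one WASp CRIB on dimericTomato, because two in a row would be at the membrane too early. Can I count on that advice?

Yes. In this setting the direct repeat is on the membrane before stimulation. The dimericTomato fusion partly prevents that and roughly doubles what a single domain gives, which leaves me more room to separate weak variants from strong ones. I may still see some resting rim, but the normal activator should draw about a third of the signal out of the cytosol. I will use the dimer for every variant and rank them by 100 × (1 − after/before), taking background-corrected cytosolic intensities from cells that hold their shape.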